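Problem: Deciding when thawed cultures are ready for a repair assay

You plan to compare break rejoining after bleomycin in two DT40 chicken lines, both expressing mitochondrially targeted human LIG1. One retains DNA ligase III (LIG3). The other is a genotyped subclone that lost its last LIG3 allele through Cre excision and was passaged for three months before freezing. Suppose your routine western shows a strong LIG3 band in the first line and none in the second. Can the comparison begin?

Solution: Yes. Read the blot in the ordinary way.

A LIG3 western misleads during the first few days after conditional deletion in chicken cells. Extract ligation activity collapses by days 2 to 3 while the band lingers, and unrescued cells begin apoptosis around day 4. Labs differ in what they see during that interval, so anyone working within it should compare band and activity in the same extracts.

Your subclone, however, has grown for three months without the gene. Whatever protein it inherited, active or inactive, has long since been degraded or diluted by division, and no more can be made. The empty lane agrees with the genotype. Mitochondrial LIG1 keeps the cells alive, so there is no approaching deadline either.

1. Grow both lines in the same medium until they have recovered from thawing and are dividing exponentially.
2. Adjust them to equal density, and divide each into a treated and an untreated portion.
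3. Give the treated portions the same bleomycin pulse, using your usual dose and duration.
4. Wash out the drug in cold medium and take a sample immediately to establish the initial damage.
5. Return the remaining cells to warm medium and collect samples at your standard recovery times.
6. Embed the cells in agarose, lyse them, and run both lines on the same pulsed-field gel.
7. Measure the fraction of DNA released from each well, subtract the untreated background, and convert it to damage remaining with your usual calibration.
8. Repeat with independent cultures and compare the rejoining curves.

Record the subclone as LIG3-null with mitochondrial LIG1, and start the bleomycin treatment on the first convenient day that both cultures are in log phase.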